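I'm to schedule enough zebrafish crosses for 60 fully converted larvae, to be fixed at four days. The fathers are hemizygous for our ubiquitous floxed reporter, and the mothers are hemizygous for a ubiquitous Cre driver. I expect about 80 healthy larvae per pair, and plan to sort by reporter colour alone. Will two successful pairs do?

Half the offspring won't inherit the driver, so they must manage on a one-off supply of Cre. Supplies that aren't renewed can be inadequate. That's probably why injected TAT-Cre protein needs a full nanogram, with half as much leaving mostly mosaics. If that applied here, I'd be overestimating my yield.

But it takes too small a starting supply, and my driver is in the mothers. A ubiquitous maternal driver fully converts reporter offspring, including those that don't inherit it. I therefore need no supplementary injection or allowance for mosaics. Two pairs should give 160 healthy larvae, about 80 of them converted carriers. I'll schedule those two and sort by colour as planned.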